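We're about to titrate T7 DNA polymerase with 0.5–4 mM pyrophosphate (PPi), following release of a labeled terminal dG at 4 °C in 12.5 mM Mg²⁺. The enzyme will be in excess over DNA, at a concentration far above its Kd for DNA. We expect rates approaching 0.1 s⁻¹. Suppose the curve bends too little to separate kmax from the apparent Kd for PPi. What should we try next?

Best answer: Many would blame incomplete DNA binding, but your enzyme concentration takes care of that.

Look at where your series ends, just short of a solubility limit. Limits of that kind apply once a solution has settled. Nucleating and growing a solid takes time, and until then the solution can carry considerably more.

For Mg-PPi the limit is roughly 5 mM, and this enzyme's apparent Kd is about 5.6 mM with a terminal dA. If dG behaves similarly, your points all lie below half-saturation, where quite different pairs of constants fit almost equally well. More replicates would help only slowly, and you might decide that saturation is out of reach.

Add points at 6, 8, 10 and 12 mM, arranging for PPi to meet Mg²⁺ only as the reaction begins. The PPi goes with the enzyme–DNA complex. The Mg²⁺ goes in the start solution with about 20 µM unlabeled dGTP, which prevents label reincorporation and further primer shortening. Precipitation takes approximately 30 seconds, though you should time the clouding in your own buffer. Take your samples within 20 seconds, over three half-lives at 8–12 mM, and check for single exponentials.

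Expect about a 1.6-fold rise from 4 to 12 mM. A free-magnesium calculation will predict much worse, but the rates don't follow it, probably because the chemistry far outruns nucleotide release. Check that yours stay hyperbolic too, fit them without occupancy scaling, and report the constants as apparent.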